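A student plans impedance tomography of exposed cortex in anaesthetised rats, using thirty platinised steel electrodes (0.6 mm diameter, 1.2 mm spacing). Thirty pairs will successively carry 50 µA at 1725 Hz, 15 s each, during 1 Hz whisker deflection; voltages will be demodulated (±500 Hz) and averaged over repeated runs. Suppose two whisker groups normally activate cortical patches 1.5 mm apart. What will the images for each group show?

When cortical neurons become active, ion channels open and tissue impedance falls slightly. The resulting voltage changes are small fractions of a percent, but averaging time-locked responses can recover them. Each injection pair contributes 15 deflections per run, and a full run takes 7.5 minutes.

One concern is that the measuring current could itself excite or modulate the cortex. Each electrode has an area of about 0.28 mm², so 50 µA gives roughly 180 A/m² at the contact, falling quickly with depth. A half-cycle lasts only 0.29 ms and delivers roughly 9 nC, or 3 µC/cm². This is modest for surface stimulation, and the rapid reversal leaves membranes little time to polarise. Slight modulation immediately beneath an electrode remains possible. To alter the map, however, it would have to reshape the whisker response substantially, although the current is not locked to the deflections and moves between pairs. That is unlikely at this amplitude and frequency.

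A second concern is that ordinary evoked potentials could be mistaken for impedance changes. Demodulation accepts approximately 1225 to 2225 Hz, whereas most evoked potential power lies below a few hundred hertz. Residual spiking activity in this band should mainly add noise that averages down.

Finally, reconstruction blurs the sources, and the 1.5 mm separation only slightly exceeds the electrode spacing. The groups are imaged separately, however, so only their centres need to be distinguished. With adequate signal, superficial centres can be located to better than the electrode spacing.

Provided the array covers both patches, each group should produce a focal, transient impedance decrease over its own part of the contralateral barrel cortex, beginning roughly 5 to 15 ms after deflection. The two centres should lie about 1.5 mm apart in the expected somatotopic order. Their edges may overlap, especially as activity spreads, and depth will be less certain than lateral position.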